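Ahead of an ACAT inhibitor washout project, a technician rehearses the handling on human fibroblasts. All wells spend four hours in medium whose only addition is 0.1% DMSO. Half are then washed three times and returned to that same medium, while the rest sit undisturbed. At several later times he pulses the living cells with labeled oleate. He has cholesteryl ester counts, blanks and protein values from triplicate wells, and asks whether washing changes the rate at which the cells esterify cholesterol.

Question 1: When does an oleate pulse give the wrong impression after a washout?

It does so when ACAT has been inhibited and the counts are read as enzyme recovery. During the block, cholesterol gathers in the membranes around the enzyme. Removing the drug lets that backlog be esterified, often well above the vehicle rate. Recovery then has to be measured in lysates added to mixed micelles with a fixed excess of cholesterol.

Question 2: Does that concern apply to these fibroblasts?

It does not. The wells received only DMSO, so there was no block to create a backlog. His question also concerns the actual esterification rate in cells, which is what the pulse is suited to measure.

Question 3: How should he analyze his data?

He should proceed in the ordinary way. For each well, he subtracts the blank from the cholesteryl ester dpm and divides by pulse duration and mg protein. He then expresses washed wells as a percentage of undisturbed wells at each time, showing the spread among replicates. A reproducible departure from 100% indicates an effect of handling.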